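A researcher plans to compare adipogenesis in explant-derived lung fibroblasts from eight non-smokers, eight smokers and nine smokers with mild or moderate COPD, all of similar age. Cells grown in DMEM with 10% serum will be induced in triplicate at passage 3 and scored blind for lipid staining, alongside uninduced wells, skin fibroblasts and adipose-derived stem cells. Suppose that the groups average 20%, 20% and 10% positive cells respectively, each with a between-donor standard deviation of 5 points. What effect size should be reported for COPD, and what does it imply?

Let's start with the comparison that best isolates disease, smokers with COPD against smokers without it. We have 10% against 20%, a difference of 10 points or two between-donor standard deviations. With nine and eight donors, the standard error is about 2.4 points, giving a 95% interval of roughly 5 to 15.

Could expansion have exhausted the COPD cells sooner and produced that gap? They can senesce earlier, so we should size it up. Outgrowth and three passages represent roughly 10 to 15 doublings, against a typical adult fibroblast lifespan of several dozen. To halve the positive fraction by simply disabling cells, we would need about half the otherwise competent cells to drop out. If controls were 10% senescent, COPD cultures would have to be about 55% senescent. An excess of 10 to 20 points would account for only about 2 to 4 points of our gap, and secreted effects on neighbours would have to be strong to supply the rest. With similar ages, early passage and mild or moderate disease, senescence on that scale is unlikely, and it would show as enlarged cells and stalled growth.

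We should therefore report 10 percentage points fewer lipid-positive cells in COPD (95% interval about 5 to 15), a 50% relative reduction, with Cohen's d of 2.0 or Hedges' g of about 1.9. This implies a large impairment of adipogenesis in cultured lung fibroblasts that is associated with COPD rather than smoking alone. It does not establish whether the impairment precedes or follows the disease, and the identical control means still allow a smoking effect of about 5 points either way.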